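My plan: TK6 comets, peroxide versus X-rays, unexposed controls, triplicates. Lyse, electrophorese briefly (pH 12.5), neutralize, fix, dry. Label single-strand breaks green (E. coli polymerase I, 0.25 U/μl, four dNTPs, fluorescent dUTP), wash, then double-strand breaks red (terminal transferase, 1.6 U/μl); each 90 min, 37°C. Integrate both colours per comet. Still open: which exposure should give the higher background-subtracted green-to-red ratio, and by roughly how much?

Let's imagine that our controls are dim and our triplicates agree, yet the ratio misleads us. Unexposed cells have few ends, so they cannot show whether each enzyme labels the right kind. We should work back to the two labelling steps.

Could polymerase I paint double-strand breaks green? At a blunt end it has no template to extend along, although its proofreading activity can exchange a few terminal nucleotides. At a nick it can replace hundreds. X-rays make roughly 25 single-strand breaks per double-strand break, so each double-strand break would need to collect many nicks' worth of label to rival that signal. We can dismiss this.

The reverse leak matters more. Polymerase I moves nicks without sealing them, and terminal transferase can tail exposed 3′ hydroxyls, including those on strands left unpaired after alkali. Even a few percent of single-strand breaks turning red would rival the true X-ray double-strand signal. However, the transferase disfavours nicks within duplex DNA, and a similar leak in both samples would narrow their difference without reversing it. Some narrowing is likely.

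Both exposures also leave 3′ phosphates and phosphoglycolates, which label poorly until cellular repair cleans them up. We therefore count only a subset of breaks. To reverse the order, this would have to hide peroxide's nicks far more selectively than those from X-rays, which is unlikely with similar radical chemistry and matched handling.

We should expect peroxide to give the higher green-to-red ratio, since at moderate doses it makes hundreds to thousands of single-strand breaks per double-strand break. As a rough estimate, expect a several-fold difference, well below the tenfold to hundredfold difference in the underlying break ratios. The exact factor needs measuring, with nickase-treated and restriction-digested nucleoids to calibrate the leak. If peroxide's red signal is indistinguishable from background, we should report its ratio as a lower bound.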